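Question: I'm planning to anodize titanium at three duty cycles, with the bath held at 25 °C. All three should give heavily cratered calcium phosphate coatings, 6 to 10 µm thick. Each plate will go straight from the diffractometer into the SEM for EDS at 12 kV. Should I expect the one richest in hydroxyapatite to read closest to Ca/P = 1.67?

Best answer: You'd be quantifying a pitted surface as if it were a flat one. Whenever signals have to escape through uneven terrain, their proportions can change on the way out, so a ratio needn't describe the material alone.

Your crater walls may take out extra phosphorus X-rays, or there may be calcium-rich deposits on top. Neither is proven, but the plate richest in apatite could overshoot to around 2 while a poorer one looks ideal.

So expect possible disagreement. Face-on EDS of these coatings can run as much as 0.5 or so above cross-sections, which fit diffraction better on the sparse evidence available. After your planned measurements, cut and polish each plate, and run at least three line scans from the metal outward. Average the last 2 µm of coating, omitting resin and voids, and rank on mean calcium divided by mean phosphorus, in atomic percent.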